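Someone culturing glioblastoma cells would naturally assume that untreated wells are resting. Yet I read that medium containing human platelet lysate can switch on interferon signalling, through an unknown ingredient. Test compounds then probably look weaker than they are.

Bacterial screens have a similar trap. Mutants sensitive to manganese shortage can grow normally without it if the medium contains iron, possibly because enzymes accept either metal. Adding manganese then achieves little. In both cases, the background already does the additive's job.

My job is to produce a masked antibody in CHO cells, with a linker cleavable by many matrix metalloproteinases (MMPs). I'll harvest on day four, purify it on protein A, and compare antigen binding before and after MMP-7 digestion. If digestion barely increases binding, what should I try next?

Again I'm adding something that the culture might provide. My undigested antibody corresponds to those untreated wells, and any CHO proteases to the lysate or iron. Early cutting would raise my baseline, and I might discard a good mask.

HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can activate such constructs nearly fully. Marimastat leaves residual activity, while knocking out all five can eliminate it. Other labs' results vary, and for CHO this is only my suspicion.

I'll test a length-matched linker requiring 3C protease instead. If both versions bind undigested, I'll improve the mask. If only the MMP version does, changing medium won't remove the source, so I'll profile the whole MMP family by RT-qPCR and choose knockouts accordingly.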